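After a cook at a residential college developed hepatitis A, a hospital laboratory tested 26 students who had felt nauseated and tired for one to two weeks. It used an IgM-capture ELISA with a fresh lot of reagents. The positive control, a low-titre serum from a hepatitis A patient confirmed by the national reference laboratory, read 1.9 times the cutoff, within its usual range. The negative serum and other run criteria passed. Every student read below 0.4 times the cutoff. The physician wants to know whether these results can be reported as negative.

What a pale well means can be derived from how colour is produced.

1. The coated well captures IgM from serum. Any hepatitis A-specific IgM holds antigen, the antigen holds biotinylated detection antibody, and the biotin holds streptavidin-enzyme.

2. Because each link depends on the previous one, a rough model is signal = background + M × C × A × D × E. Here M represents specific IgM, while C, A, D and E represent how well capture, antigen, detection antibody and enzyme work.

3. A reading near background therefore has two explanations. Either M is near zero, or one of the reagent terms is. The students' wells alone cannot distinguish them.

4. A control vouches only for the terms in its own signal. For biotinylated IgM, which some kits supply, signal = background + B × C × E, where B represents the labelled IgM. A and D are missing, so such a control can pass while every infected patient reads negative. With only that evidence, negatives would have to wait for retesting alongside a confirmed positive serum.

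5. Here the positive control is independently confirmed patient serum containing hepatitis A IgM. Its signal follows the full expression in step 2, and it read positive in the same run. None of the four reagent terms can be near zero.

6. The control is also weak and within its usual range. A strong serum could remain positive despite a large loss of sensitivity, whereas this one would have fallen towards or below the cutoff.

7. Reagent failure is thus excluded, leaving little or no specific IgM as the explanation for the students' readings.

Apply the cutoff as usual and report all 26 as hepatitis A IgM not detected. The fresh lot and the absence of positive students give no reason to repeat this run.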